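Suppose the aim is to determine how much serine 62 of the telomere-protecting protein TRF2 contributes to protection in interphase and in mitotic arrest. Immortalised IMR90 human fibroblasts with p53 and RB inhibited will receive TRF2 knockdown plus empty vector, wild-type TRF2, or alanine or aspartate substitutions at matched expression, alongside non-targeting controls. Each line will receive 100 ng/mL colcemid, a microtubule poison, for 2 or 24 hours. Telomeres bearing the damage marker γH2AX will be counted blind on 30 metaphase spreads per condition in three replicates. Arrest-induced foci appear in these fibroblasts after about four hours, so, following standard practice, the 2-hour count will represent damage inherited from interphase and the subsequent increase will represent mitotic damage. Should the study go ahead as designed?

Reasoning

The subtraction depends on the 2-hour spreads containing no damage acquired during mitosis. Those cells have been arrested for up to two hours, comfortably short of four. But the four-hour delay describes fibroblasts with their normal TRF2, and TRF2 is what we are changing.

During arrest, Aurora B activity promotes the opening of telomere loops, exposing the ends to ATM, while TRF2 opposes this. The delay therefore plausibly reflects how long protection takes to wear down. With less TRF2, or an aspartate that mimics a phosphorylation involved in that process, telomeres could open within the first hour or two. A mutant that protects perfectly in interphase but fails rapidly in mitosis would then give a high 2-hour count and a smaller subsequent rise. We would call it defective in interphase and relatively resistant in mitosis, the reverse of the truth. The non-targeting and wild-type controls would not reveal this, since both should keep the usual delay.

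Unequal protein levels could also imitate an effect of the residue, but expression is matched and wild-type rescue provides the proper comparison. We might likewise worry that cells damaged in interphase would arrest and never appear in spreads. Inhibiting p53 and RB largely removes that filter. As for sampling, 30 blinded spreads in each of three replicates should resolve substantial differences, although no number of spreads can tell us when a focus formed.

The study should therefore go ahead only with the timing checked in each line. Earlier onset is not certain, but it is a credible risk in exactly the lines we care about. We should count telomeric γH2AX directly in untreated interphase cells, including G2, and add a short colcemid series at about 20 minutes, one hour and four hours. Where counts stay flat through two hours and track the interphase results, the planned reading holds. Where they are already climbing, we should measure mitotic damage from the earliest point instead.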